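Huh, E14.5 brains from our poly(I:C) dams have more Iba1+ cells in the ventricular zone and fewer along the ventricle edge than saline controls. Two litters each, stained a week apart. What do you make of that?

It could be a real redistribution, but I wouldn't believe it yet. Macrophages on the ventricular surface can enter the cortical wall during development, so increased entry after poly(I:C) is plausible. However, two litters means n = 2 per group, and if saline and poly(I:C) were stained in different weeks, treatment and batch are inseparable.

Batch is my first suspect. Stronger staining reveals more faint cells in the tissue, while exposed surface cells detach unevenly, even from gently washed cryosections, which together could produce your pattern. Look for bare stretches and clumps on the glass. Restain spare sections from all four litters in one run, ideally on shared slides, and count blind at matched levels. Add PU.1, because activation can brighten Iba1 without changing cell number.

Next I'd check stage, since poly(I:C) can delay growth and these distributions change quickly. Compare limb morphology and cortical thickness, and define the ventricular zone with Sox2 or Pax6.

Meanwhile, add the two compartments together in your existing counts. A steady total fits redistribution or inconsistent boundary calls, whereas a higher one suggests better detection, proliferation or recruitment, though lost surface cells can skew either. Ki67 would help test proliferation.

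If the pattern survives, aim for about six litters per group, with two or three embryos each, and analyze by litter. For surface counts, cut 500 µm vibratome slices and re-embed each in agarose before staining to hold the cells in place. Pilot this in both groups, since retention at E14.5 is uncertain and poly(I:C) might alter adhesion. Keep to one poly(I:C) lot and confirm the response with maternal serum IL-6 at about three hours, since potency varies considerably.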